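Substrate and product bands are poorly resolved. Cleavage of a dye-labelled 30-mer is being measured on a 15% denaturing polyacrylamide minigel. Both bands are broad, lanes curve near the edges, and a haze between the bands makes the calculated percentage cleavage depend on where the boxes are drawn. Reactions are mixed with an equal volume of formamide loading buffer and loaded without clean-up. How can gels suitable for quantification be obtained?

The likeliest cause is incomplete denaturation, which lets strands reanneal and smear, compounded by salt in the samples and uneven gel heating. I would make the following changes, in this order.

1. Denature more thoroughly. Equal volumes give under 50% formamide, so add three or four volumes of 95% formamide with 20 mM EDTA, heat at 95 °C for three minutes and load promptly. For a duplex substrate, include a tenfold or greater excess of the unlabelled version of the labelled strand to trap its complement.

2. Load less. Use 2 to 5 µL to reduce both salt and band depth, and flush urea from the wells immediately beforehand.

3. Keep the gel evenly warm. Use a fresh gel with 7 to 8 M urea in 1× TBE, prerun for 20 to 30 minutes, and run at about 180 to 200 V. Lower the voltage if lanes still curve, and fill the outermost and unused wells with blank sample mixture.

4. Remove protein or salt if needed. Treat with proteinase K and 0.1 to 0.5% SDS if signal trails from the wells, or ethanol precipitate with glycogen if bands stay broad.

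One diagnostic gel should separate the causes. Run the labelled strand in water, the same strand in reaction buffer, the complete substrate without enzyme, and a full reaction. The first lane to smear implicates the gel or oligo, salt, reannealing or the enzyme, respectively. Enzyme-dependent haze that survives clean-up may be real intermediate products, which a time course will help reveal.

If the bands are sharp but too close, move to 20% acrylamide or a longer gel. Use Orange G for tracking, since bromophenol blue and xylene cyanol can interfere with fluorescence. Quantify unsaturated scans as product divided by total lane signal, with consistent boxes and background subtraction.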